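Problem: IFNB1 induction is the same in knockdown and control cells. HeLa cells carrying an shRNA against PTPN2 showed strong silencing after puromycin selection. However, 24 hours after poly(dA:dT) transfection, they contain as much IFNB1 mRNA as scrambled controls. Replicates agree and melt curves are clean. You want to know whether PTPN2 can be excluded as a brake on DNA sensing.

Matching responses can arise when the gene has no effect, but also when stimulation restores the silenced transcript and the lines converge. Recovery can be complete by 24 hours with no change in scrambled cells. How often this happens is unknown, so test for it directly.

Run PTPN2 qPCR on the mock and stimulated RNA you used for IFNB1. For each condition, express reference-normalized PTPN2 in knockdown cells as a fraction of that in controls. If stimulation raises this toward 1, record the result as inconclusive and switch to knockout or acute inhibition.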